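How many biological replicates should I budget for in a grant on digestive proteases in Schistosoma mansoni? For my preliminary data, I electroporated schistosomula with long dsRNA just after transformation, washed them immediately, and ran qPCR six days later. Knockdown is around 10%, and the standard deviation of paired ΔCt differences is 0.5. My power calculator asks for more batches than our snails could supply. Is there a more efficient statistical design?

Repeat the pilot with 30 µg/ml dsRNA left in the medium for all six days, without electroporation. Continued soaking does most of the silencing, probably through feeding. It usually removes over 75% of gut or tegument transcripts, against 0–15% and about 50% respectively after pulsing and washing.

Then budget roughly 8(s/d)² + 2 batches for 80% power at two-sided 5% significance, where s is your standard deviation and d = −log2(1 − fractional knockdown). At 75%, that means three or four. Experience differs among labs, so verify the gain against irrelevant dsRNA before submitting.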